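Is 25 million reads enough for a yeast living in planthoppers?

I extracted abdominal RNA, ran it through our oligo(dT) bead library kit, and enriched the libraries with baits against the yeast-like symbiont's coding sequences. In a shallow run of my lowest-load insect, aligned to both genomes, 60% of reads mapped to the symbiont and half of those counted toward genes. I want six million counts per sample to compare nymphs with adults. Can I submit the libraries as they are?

Eukaryotic reads captured from total RNA can be heavily ribosomal even when the baits cover only coding sequence. In that situation, as little as 20-30% of the target's reads may be usable, particularly when the organism is rare, and rebuilding with poly(A) selection is worth considering.

Your oligo(dT) beads already performed that selection. A coding share of one half is normal for such libraries, so go ahead and submit them.

The required depth is your count goal divided by both fractions: 6 million / (0.60 × 0.50) = 20 million reads. Ordering 25 million lets you lose a fifth to duplicates and still reach the goal. Raise the order if you expect greater losses. You also chose the right insect to test, since the lowest load usually demands the most sequencing.

Reports on rRNA carryover disagree, so verify yours during routine quality control by keeping multimapping alignments and seeing how many fall on rRNA loci. When the full run arrives, plot detected genes against increasing subsets of reads and look for the curve to flatten.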